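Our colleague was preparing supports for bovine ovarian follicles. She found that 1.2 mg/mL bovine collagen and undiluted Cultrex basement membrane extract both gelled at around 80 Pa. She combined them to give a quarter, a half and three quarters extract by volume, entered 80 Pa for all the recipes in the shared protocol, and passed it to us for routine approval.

Most people would start by averaging the two moduli by volume, as she did. That assumes stiffness is proportional to concentration, whereas collagen at half strength is about four to eight times softer. Her recipes thin both networks, and the extract may also leave fibrils less connected. The quarter-extract gel may well stay near 80 Pa, but the other two will probably be softer than either ingredient. Evidence across products is scant, so the entries need measured values.

She should test each recipe at least three times with a single extract lot, allowing 30 minutes of gelation on a 37 °C rheometer plate before taking G′ at 1 Hz and 1% strain. As a provisional dilution-only benchmark, she can use 80[(1−f)² + f²] Pa, where f is the extract fraction. This gives 40 Pa at the midpoint, although it is unvalidated and may overstate softening at a quarter.

If the dip appears, she should hold final collagen constant using a more concentrated stock, then repeat the rheometry, since the revised gels might stiffen.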